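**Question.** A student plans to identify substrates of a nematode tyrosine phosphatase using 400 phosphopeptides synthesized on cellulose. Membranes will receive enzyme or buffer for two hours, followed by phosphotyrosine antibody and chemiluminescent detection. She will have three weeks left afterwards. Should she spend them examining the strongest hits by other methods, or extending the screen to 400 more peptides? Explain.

**Model answer.** Her control withholds everything in the treatment, whereas her claim concerns a single function. Any effect of the remainder will then be mistaken for that function. In tests of light-activated neurons, for example, flies with no neurons targeted can favour the light for unknown reasons, lending neutral neurons an apparent attraction.

Her single function is catalysis, and the remainder is a protein preparation that might coat spots and deny the antibody access. A larger screen could just collect more false substrates.

She should examine the hits, because a weaker antibody signal does not show that phosphate has gone. On slides, inactive enzyme can generate more hits than active enzyme, with no established cause, which is grounds for checking cellulose too. She should treat a membrane with an equal concentration of catalytic mutant, remembering that shared hits may be trapped substrates, and probe treated membranes for bound phosphatase. She should then test soluble hits alongside a known substrate and a random non-hit, accepting those that form dephosphorylated product on HPLC.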